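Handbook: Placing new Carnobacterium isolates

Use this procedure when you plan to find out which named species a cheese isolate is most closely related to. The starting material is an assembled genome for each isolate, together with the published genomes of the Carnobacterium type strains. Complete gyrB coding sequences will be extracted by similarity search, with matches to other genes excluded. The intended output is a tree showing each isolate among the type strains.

1. Compare every hit with labelled gyrB and parE references. The two genes are much alike in Firmicutes, so a search for one can retrieve the other.

2. Exclude the parE hits. This would be a poor default in an amplicon survey with broad degenerate gyrB primers, where parE can provide the bulk of Carnobacterium reads and its loss shrinks the genus's apparent share severalfold. This procedure takes complete genes from genomes and estimates no abundances, so nothing it measures is lost.

3. Check that one intact gyrB remains for each genome. If only parE turns up, inspect the assembly for a missing or broken gyrB, since the paralogue cannot stand in for it.

4. Align the retained genes. Each column must compare equivalent positions in the same gene. An alignment mixing the two would split the sequences by gene and hide the relationships among strains.

5. Infer the tree with bootstrap support, and place the cheese isolates using this gyrB-only alignment.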